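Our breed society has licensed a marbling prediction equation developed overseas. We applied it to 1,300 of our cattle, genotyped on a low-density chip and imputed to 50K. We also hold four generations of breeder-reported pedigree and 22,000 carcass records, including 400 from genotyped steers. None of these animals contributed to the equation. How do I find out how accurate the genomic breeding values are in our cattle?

Fit marbling and the genomic breeding value (GEBV) in a bivariate pedigree REML model, with your usual fixed effects for marbling and a mean for GEBV. Their genetic correlation is the accuracy. Estimate both residual variances and, because 400 steers have both observations, the residual covariance.

Although a GEBV is theoretically fully heritable, imputation and parentage errors can pull its estimated heritability as low as 0.4. Zeroing its residual variance should deflate accuracy, while omitting a positive residual covariance should inflate it. These expectations come from theory, so compare a constrained fit. Report GEBV heritability and standard errors too.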